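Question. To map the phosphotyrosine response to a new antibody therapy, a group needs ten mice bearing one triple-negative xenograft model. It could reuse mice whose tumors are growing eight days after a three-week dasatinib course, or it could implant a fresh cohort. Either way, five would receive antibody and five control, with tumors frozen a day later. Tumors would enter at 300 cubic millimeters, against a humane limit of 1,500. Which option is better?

Model answer. Tumor burden is the obvious objection to reuse, but these tumors would stay far below the limit during a one-day experiment.

What matters more is that one treatment would follow a lengthy course of another. A washout chosen from plasma kinetics can leave the tissue's starting state shifted. Here both reused groups could begin with many sites already lowered, leaving little room for the antibody to lower them further. Randomization would balance that history without removing it, and the group might wrongly decide that the antibody spares Src signaling.

The fresh cohort is better. Following weeks of dasatinib, reduced phosphorylation of Src family kinases, their substrates, DDR1 and ephrin receptors can persist for one to three weeks, through a mechanism not yet identified. Growth is no assurance of recovery, since regrowing tumors can show the same reduction. Nor is there an established safe waiting time, because the return to baseline hasn't been charted. The group should implant ten new mice, randomize them five to an arm, and measure the antibody's effect against controls that have never received dasatinib.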